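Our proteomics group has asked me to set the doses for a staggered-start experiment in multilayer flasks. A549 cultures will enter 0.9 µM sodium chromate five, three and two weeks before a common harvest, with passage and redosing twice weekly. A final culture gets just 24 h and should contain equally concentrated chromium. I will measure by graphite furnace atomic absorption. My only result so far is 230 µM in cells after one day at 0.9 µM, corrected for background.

I could double 230 to allow for accumulation against daily division, but that presumes unchanging uptake per cell and could put me five to seven times too high. Under continued exposure and passaging, A549 cells can sit near a third of the one-day value. Neither fresh chromate nor sluggish growth ensures a rise, and changing the detector does not alter that. I have to measure the long exposure and fit the short one to it.

First, I will run a two-week pilot in the actual flasks, sampling weekly to see whether the level is flat. Harvest density, medium volume and hours since dosing must stay fixed. For each sample, I will divide chromium amount by the product of cell count and mean cell volume, then subtract the untreated value.

Second, I need furnace standards. A planning factor of 60–100 times the medium concentration suggests 54–90 µM in the cells. I will centre on the digest equivalent of 80 µM and cover about 20–400 µM, diluting into the furnace's working range. That factor has a slim basis in one cell line, so it only positions my pilot.

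Third, I will calculate the acute dose as 0.9 × chronic burden / 230. If the pilot gave 80 µM, that would mean about 0.31 µM, well under the chronic dose.

Fourth, I will try 0.1, 0.2, 0.3, 0.5 and 0.9 µM for 24 h at the chronic harvest density and interpolate. Proportionality is uncertain at such low doses, and equalising density might narrow the gap.

Fifth, I will check sister cultures from every arm at the common harvest. I also want samples one day after a feed and immediately before the next, because a single harvest could miss a peak. The reason for the lower chronic level is unsettled, so I will analyse spent medium too, to see whether the chromate is running down.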